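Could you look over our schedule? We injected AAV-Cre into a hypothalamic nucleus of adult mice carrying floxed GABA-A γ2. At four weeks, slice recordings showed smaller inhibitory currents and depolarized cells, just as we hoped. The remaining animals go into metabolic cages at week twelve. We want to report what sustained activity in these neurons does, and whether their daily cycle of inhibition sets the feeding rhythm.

First, reserve mice to verify survival through week twelve. Neurons lacking γ2 can look cleanly disinhibited at four weeks yet die by eight to twelve, so your cages might measure a lesion. At all three times, stain for cleaved caspase-3 and count neurons independently of the viral reporter, including Cre-injected wild-type controls. Evidence comes from one nucleus, so establish your own timing and measure feeding before any degeneration.

To test the rhythm, make adult Cre injection both delete γ2 and activate a constitutive copy. Confirm constant, near-normal protein and survival there too.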